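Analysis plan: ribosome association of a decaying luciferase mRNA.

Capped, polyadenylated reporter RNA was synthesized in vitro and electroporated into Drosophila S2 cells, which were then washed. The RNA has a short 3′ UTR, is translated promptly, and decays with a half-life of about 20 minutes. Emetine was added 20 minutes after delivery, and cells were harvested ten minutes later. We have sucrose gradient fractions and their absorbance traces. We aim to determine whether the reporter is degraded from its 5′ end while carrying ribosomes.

We will analyze the existing fractions by standard Northern blotting.

Decay fragments are easily missed when an unstable mRNA is transcribed continuously, because fresh full-length molecules dominate the blot. In that case, stopping transcription for about one half-life before adding emetine enriches the fragments. Our reporter, however, was delivered once as RNA, and the cells have no template from which to replace it. It had already decayed for about one half-life when emetine was added. Actinomycin D would provide no further enrichment, so the harvest needs no change.

RNA from each fraction will be probed separately for the 5′ and 3′ parts of the coding region, and the lanes will be aligned with the absorbance trace. Shortened species in polysome fractions that hybridize only to the 3′ probe will count as support for 5′ to 3′ decay on ribosomes.

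A parallel culture will receive harringtonine at 2 µg/mL for five minutes in place of emetine. A shift toward lighter fractions will indicate that sedimentation reflects active translation.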